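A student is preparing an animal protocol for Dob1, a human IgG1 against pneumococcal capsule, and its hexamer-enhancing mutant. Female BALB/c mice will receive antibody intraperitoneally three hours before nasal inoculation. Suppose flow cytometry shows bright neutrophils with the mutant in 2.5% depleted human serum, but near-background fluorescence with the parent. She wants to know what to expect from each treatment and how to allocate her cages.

**1. Should she expect the parent-treated mice to fare like untreated ones?**

No. This parent can appear almost inactive in dilute human serum while promoting phagocytosis in mouse serum and protecting mice. Her screen can exaggerate the mutant's lead in animals, even if it ranks the pair correctly.

**2. What should she measure before choosing group sizes?**

She should titrate both antibodies against the challenge strain in human and BALB/c serum, at 2.5% and a higher concentration, keeping the human neutrophils the same. She needs no-antibody, irrelevant-IgG and heat-inactivated controls, and should compare raw fluorescence. A narrower gap calls for planning around a smaller advantage. Uptake in mouse serum needs heat-labile activity, presumably complement, though whether that explains protection is unsettled.

**3. Which groups does she need?**

Equal dosing can understate the parent, since about three times as much can protect about as well as the mutant. Regardless of the plate, she should allocate cages to buffer, 100 µg of mutant, 100 µg of parent and 300 µg of parent, following 24-hour bacteremia and 7-day survival.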